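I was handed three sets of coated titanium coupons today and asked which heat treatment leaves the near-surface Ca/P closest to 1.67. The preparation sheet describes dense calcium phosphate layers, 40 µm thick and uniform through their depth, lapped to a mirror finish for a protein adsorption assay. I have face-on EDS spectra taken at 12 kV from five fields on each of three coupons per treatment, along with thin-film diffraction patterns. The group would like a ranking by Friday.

My first question is whether these spectra represent the material we care about. I would doubt that for rough anodized coatings, where face-on Ca/P can run up to about 0.5 above a cross-section value and change the winner. If such a coating is thin, the beam mixes its outer layer with the titania beneath. If it is thick, surface deposits or extra absorption of phosphorus X-rays by rough features are possible culprits. For those samples, I would polish sections and average line scans over the outermost 2 µm.

These coupons, however, have a mirror finish on 40 µm of dense, uniform material. At 12 kV, I am sampling roughly the top 1–1.5 µm, nowhere near the metal. The surface is already flat, and there is no different layer within reach. Sectioning would give me nothing I lack, so I will use the spectra I have.

I will start by checking the calcium and phosphorus peak fits and confirming that all spectra were quantified with the same settings. I will also make sure the export is in atomic percent, since 1.67 is an atomic ratio.

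Next, I will divide mean calcium by mean phosphorus across the five fields of each coupon. That gives me three independent values per treatment, from which I will calculate a mean and standard deviation. I will rank the treatments by distance from 1.67, leaving any pair unresolved if their difference is lost in the scatter between coupons.

Finally, I will read the ranking alongside the diffraction patterns, because a ratio cannot identify a phase. Tricalcium phosphate gives 1.5, and a mixture could land on 1.67 by accident. If an apatite sample comes out high, I will request an infrared spectrum to look for carbonate. Friday's report will give the face-on ranking, and the coupons can go to the assay intact.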